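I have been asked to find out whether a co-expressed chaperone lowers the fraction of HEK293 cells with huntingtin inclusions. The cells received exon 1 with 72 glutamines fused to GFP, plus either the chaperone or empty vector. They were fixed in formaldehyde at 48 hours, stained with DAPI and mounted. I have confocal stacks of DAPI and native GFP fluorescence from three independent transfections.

What could make me miss an inclusion? With immunostaining, the choice of clone could. One huntingtin antibody may outline a deposit that another fills, and some deposits go unlabeled, apparently because epitopes are unevenly available. A count of that kind needs a co-stain against a second epitope.

These stacks record the GFP's own light, though. Nothing had to bind huntingtin to make it visible, so I can count in the ordinary way.

I will hide the condition labels, identify transfected cells with one low GFP threshold, and call compact, bright inclusions with a second, higher threshold. Both settings will stay fixed across conditions, and I will go through each whole stack so that I catch deposits above or below the nucleus. For each transfection, I will divide the number of cells with an inclusion by the number of GFP-positive cells, then compare chaperone with vector using transfections as replicates. I will also check expression and cell numbers, since lower expression or cell loss could reduce that fraction.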